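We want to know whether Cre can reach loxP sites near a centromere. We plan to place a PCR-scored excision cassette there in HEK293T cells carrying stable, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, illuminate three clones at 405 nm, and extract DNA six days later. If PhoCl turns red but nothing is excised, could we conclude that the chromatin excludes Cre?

A negative result tests the target only if active enzyme was supplied, and yours must first come loose at both ends. Requiring two inefficient events of one molecule can leave almost none active.

Indeed, this fusion can redden without recombining even an ordinary reporter in such cells. Incomplete double cleavage is a possible reason, as is the absence of Cre's first 16 residues from the version that fails. You could be crediting chromatin with a defect in your tool.

Test the cassette with constitutive Cre first. For light control, use full-length Cre with a free N-terminus, followed by one PhoCl and two ERT2 domains, which then leave together. Hold down dark excision with a 24-hour pulse of doxycycline, starting at 2-10 nM, and illuminate soon after washout. Include unlit cells, and require an accessible reporter to switch before interpreting the centromeric result.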